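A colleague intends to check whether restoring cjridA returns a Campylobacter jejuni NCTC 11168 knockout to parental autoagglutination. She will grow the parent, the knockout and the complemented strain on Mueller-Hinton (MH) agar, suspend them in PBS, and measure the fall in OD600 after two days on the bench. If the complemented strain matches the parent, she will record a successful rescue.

The cjridA knockout has only a partial flagellar defect, and the condition that reproducibly reveals it in a settling test is MH broth with 0.002% Tween-20 at 24 hours. Experience with PBS, plain MH and 48-hour readings is anecdotal, but it points to the knockout looking like the parent. Under her plan, the complemented strain could therefore match the parent even if the restored gene did nothing.

She should suspend each strain in the Tween-20 broth at an OD600 of 1.0, using 5 mL per glass tube, and add an aflagellate pseC control. After removing the top 1 mL for a starting reading, she should leave the tubes undisturbed in air at room temperature. At about 24 hours, she should read the top 1 mL again and calculate the percentage drop.

The knockout should fall between the parent and the pseC control. If it does not, she should compare media and earlier times before interpreting anything. She should record rescue only when that gap is present and the complemented strain closes it.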